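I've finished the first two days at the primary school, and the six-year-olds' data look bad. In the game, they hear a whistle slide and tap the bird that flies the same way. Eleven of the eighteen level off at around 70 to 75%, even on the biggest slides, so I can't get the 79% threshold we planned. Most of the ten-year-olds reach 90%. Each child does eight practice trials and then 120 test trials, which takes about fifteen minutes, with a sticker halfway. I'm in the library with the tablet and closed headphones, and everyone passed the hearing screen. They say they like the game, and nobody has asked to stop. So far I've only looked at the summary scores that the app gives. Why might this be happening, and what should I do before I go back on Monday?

The likeliest cause is wandering attention. A plateau on the biggest slides suggests errors unrelated to hearing, and fifteen minutes is long at six, even for children enjoying themselves. The other strong candidate is the mapping, since many children that age don't reliably link rising pitch with upward movement. They may also pick the upward bird for any high whistle, including a big fall that starts high.

Before Monday, export the individual trials and plot accuracy on the biggest slides in each quarter of the session. A good start followed by decline means fatigue, especially with a recovery after the sticker. Mediocre scores from the outset suggest the mapping. Look also for a favourite bird or very fast taps. Then plot rises and falls separately against overall pitch and slide size. Errors mainly on high falls and low rises, or falls getting worse as they get bigger, suggest they're answering by height.

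For attention, cut to about 60 trials in blocks of 15, with a sticker after each, and collect the rest in a second sitting. Make every fifth trial easy and disable tapping until the sound ends. For the mapping, demonstrate with hand movements, then practise with feedback until they get eight of ten right, stopping at 30 trials.

Try this on the first three or four children. If they still plateau or answer by height, an odd-one-out game avoids direction labels, though it measures discrimination and would need running in both age groups. Make the odd slide a reversal of the other two, so all three cover the same pitch range.

Keep the existing data, labelled by version. You can compare accuracy across slide sizes, or fit a group model with free upper asymptotes, but simply lowering the criterion to 70% would put thresholds on the plateau.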